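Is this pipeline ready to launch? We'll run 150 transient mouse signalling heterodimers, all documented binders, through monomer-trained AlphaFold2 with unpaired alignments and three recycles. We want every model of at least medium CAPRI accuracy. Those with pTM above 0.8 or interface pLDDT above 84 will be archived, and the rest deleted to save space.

Both of your gates are the predictor's estimates of its own success. Such estimates may be clear about outstanding answers and ambiguous about acceptable ones, and a second estimate from the same source needn't resolve that. Here you could permanently delete medium-accuracy models that you set out to collect.

Add a step before launching. Interface energy can separate near-native from incorrect models better than either gate, probably because the incorrect ones tend to have scant contact. Run Rosetta FastRelax on everything, with unramped constraints to the starting backbone and side-chain coordinates, followed by InterfaceAnalyzer with REF15. Archive models whose cross-interface energy is around −16 Rosetta units or below, including those with unremarkable confidence. This hasn't held up uniformly in other hands, so delete nothing until you have compared the scores and checked the cutoff on related complexes with experimental structures.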